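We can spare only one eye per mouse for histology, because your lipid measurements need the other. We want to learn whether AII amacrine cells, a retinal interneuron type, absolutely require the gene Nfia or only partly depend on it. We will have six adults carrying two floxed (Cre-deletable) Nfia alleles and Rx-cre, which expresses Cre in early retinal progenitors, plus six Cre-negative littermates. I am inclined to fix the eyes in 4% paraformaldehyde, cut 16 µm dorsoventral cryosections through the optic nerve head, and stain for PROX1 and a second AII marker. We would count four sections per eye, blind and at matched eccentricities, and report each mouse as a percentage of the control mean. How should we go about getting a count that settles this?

The distinction rests on what any remaining AII cells mean. Six mice per group and four sections per eye should readily reveal a large loss, and since the mouse is the replicate, a second eye would add little. A mutant retina might be smaller or thinner, distorting density, but sections through the nerve head at matched eccentricities limit that, and geometry cannot turn zero cells into some.

PROX1 also labels horizontal and some bipolar cells, which could be mistaken for survivors. Requiring the second marker and a position at the inner edge of the inner nuclear layer deals with that reasonably well.

What troubles me is that the controls are uniformly Nfia-positive, whereas the mutants need not be uniformly negative. Genotyping shows that Cre is present, but each progenitor must still delete both alleles, and those that escape can produce normal descendants. Suppose fifteen per cent escape and the requirement is absolute. The count would be around fifteen per cent of control. Now suppose deletion is complete and fifteen per cent of AII cells manage without Nfia. The count is identical, and the conclusion is opposite. More sections would not separate these, and neither would measuring deletion in bulk tissue, because the survivors are precisely the cells most likely to have escaped.

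I therefore need the status of each surviving cell. Adult AII cells normally contain nuclear NFIA, so it can be read in the same sections without touching the lipid eye.

Keep your sampling, but add an NFIA antibody, against a region lost on deletion, as a third channel, and report NFIA-positive and NFIA-negative AII cells separately for each mouse, using littermate AII cells to define positive staining. I cannot predict how much escape you will have, but I am sure totals alone cannot exclude it. If AII cells vanish or virtually all survivors retain NFIA, that supports an absolute requirement for forming or maintaining recognisable AII cells. A reproducible NFIA-negative population means the dependence is partial.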